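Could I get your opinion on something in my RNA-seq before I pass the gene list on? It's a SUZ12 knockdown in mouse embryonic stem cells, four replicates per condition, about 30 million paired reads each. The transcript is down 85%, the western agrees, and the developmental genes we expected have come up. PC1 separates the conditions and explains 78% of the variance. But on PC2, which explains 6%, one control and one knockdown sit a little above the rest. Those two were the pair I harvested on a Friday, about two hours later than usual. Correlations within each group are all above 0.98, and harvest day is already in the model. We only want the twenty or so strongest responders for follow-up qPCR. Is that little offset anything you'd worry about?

No, I wouldn't worry about it. Your knockdown is confirmed at both RNA and protein level, the expected genes have responded, and condition accounts for thirteen times as much variance as PC2. A small shift shared by a control and a knockdown harvested together looks like an ordinary harvest effect, and having harvest day in the model is the right way to handle it. Keep all eight samples and pass the list on.

To choose the twenty, I'd take genes with an adjusted p value below 0.05 and rank them by shrunken log fold change. Many Polycomb targets are nearly silent in control ES cells, so raw fold changes can be inflated by a handful of reads. Favour those with a decent signal in the knockdown, say a hundred or more normalised counts, and include a few spares in case some primers disappoint.

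For the qPCR, run SUZ12 alongside and normalise to two reference genes that are flat in your own data. Expect late or undetectable Cts in the controls for the most tightly repressed genes, which means the direction of change will be more reliable than its exact size. Use DNase-treated RNA, intron-spanning primers where possible and a no-RT control, since a little genomic DNA can mask that low baseline.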